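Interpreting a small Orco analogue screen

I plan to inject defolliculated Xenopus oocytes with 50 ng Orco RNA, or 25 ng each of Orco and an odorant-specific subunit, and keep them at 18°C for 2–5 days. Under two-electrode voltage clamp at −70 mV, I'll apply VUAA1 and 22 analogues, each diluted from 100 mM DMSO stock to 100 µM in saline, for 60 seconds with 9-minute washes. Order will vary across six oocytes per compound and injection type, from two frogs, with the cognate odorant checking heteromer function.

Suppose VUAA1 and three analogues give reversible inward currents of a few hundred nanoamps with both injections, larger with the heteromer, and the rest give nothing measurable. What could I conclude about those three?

Consider what each oocyte experiences. After several days making receptor, it is clamped and meets one minute of compound in 0.1% DMSO, followed by nine minutes of saline. That solvent exposure is mild, and the nineteen silent analogues show that neither DMSO nor solution switching produces your currents.

Over a long recording, the cell could become leaky, desensitize or retain lipophilic compound. But currents that return to baseline and follow the same three compounds in varied order, across two frogs, are very unlikely to be drift or carryover.

An analogue could also act on the oocyte's own channels or membrane. It would need to generate hundreds of nanoamps and do so more strongly when the odorant-specific subunit is present. That is unlikely for close relatives of an Orco agonist, and a few water-injected oocytes would confirm it cheaply.

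You can reasonably conclude that the three are Orco agonists, activating both Orco-only channels and heteromers without requiring the odorant-specific subunit. The larger heteromer currents could reflect surface expression, conductance or gating, so they don't establish tighter binding. Ranking potency and efficacy against VUAA1 needs concentration–response curves, and the other analogues are simply without detectable agonist activity at a nominal 100 µM.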